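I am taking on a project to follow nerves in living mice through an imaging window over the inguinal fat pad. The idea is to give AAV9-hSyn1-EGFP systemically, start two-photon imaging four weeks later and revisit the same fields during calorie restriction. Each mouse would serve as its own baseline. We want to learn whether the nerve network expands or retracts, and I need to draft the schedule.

Each time point will record fluorescence from the axons that contain enough EGFP, and nothing from the rest. An unlabelled fibre could grow or vanish without altering my images, so comparing a mouse with itself does not protect me. In inguinal fat, systemic AAV9-hSyn1 can miss the fibres positive for tyrosine hydroxylase (TH) or CGRP, whichever microscope I use.

Reports from different labs conflict, and the live images will not tell me whether our preparation is affected. My schedule therefore has to begin with fixed tissue. I will inject a small pilot group exactly as planned, add a saline control for autofluorescence, and co-stain the pads at four weeks for GFP, TH and CGRP.

Good coverage of both classes means I can fit windows and keep hSyn1. Poor coverage means a second pilot with EF1α, using the same capsid, reporter, dose and route. I will troubleshoot the injection, titre and capsid only if that fails too. If it labels the classes hSyn1 misses, the window cohort gets EF1α, despite the brighter non-neuronal cells.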